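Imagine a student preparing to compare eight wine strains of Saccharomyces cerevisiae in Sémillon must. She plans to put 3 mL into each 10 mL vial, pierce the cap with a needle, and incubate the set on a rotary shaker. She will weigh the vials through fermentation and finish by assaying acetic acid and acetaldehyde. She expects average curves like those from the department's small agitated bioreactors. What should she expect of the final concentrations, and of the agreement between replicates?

She should expect normal-looking mean curves, poorly agreeing replicates, and both compounds far above wine levels. A better procedure follows from what each number records.

1. Weight loss mainly records CO2 from the conversion of sugar to ethanol. Must holds around 200 g/L sugar, whereas wine holds only about 0.2–0.6 g/L acetic acid and 20–80 mg/L acetaldehyde. These products can multiply while barely changing total CO2, so they must be judged directly.

2. Each concentration reflects the vial's conditions as well as its strain. Shaking 5 mL usually reduces acetic acid, yet shaking combined with a 3 mL fill sends both compounds very high. Oxygen uptake might explain the excess and the scatter, though uneven yeast suspension and gas stripping are also possible.

3. Averaging conceals differences between vials. Agreement is poorest at 3 mL shaken, better at 5 mL shaken and best at 5 mL static.

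4. Those differences set the precision of a strain mean. With standard deviation s and n replicates, its standard error is s/√n, so doubling s would require four times as many vials for equal precision. The starting format should therefore be static 5 mL, at 24 °C with a 26G needle, even though it ferments more slowly.

5. Laboratories do not all obtain the same result, so she needs her own estimate of s. She should run one or two strains in static 5 mL alongside 5 mL and 3 mL at 175 rpm, with six replicates each, measuring kinetics and both compounds.

6. Relative scatter is CV = 100 × s/mean, which rises when the mean falls even if s is unchanged. She must therefore compare means, s and CV together.

She should first reject any format with concentrations far above those of wine. If shaken 5 mL is at least as tight as static, she can keep shaking at that fill. If static clearly lowers both s and CV, she should compare her eight strains in static 5 mL.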